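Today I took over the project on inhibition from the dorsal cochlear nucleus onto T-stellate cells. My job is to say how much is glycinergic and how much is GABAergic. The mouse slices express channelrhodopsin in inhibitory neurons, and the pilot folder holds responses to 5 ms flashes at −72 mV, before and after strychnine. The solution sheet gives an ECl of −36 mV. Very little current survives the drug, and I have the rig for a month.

My first impulse is to divide the remainder by the control, but that assumes equal driving forces. The receptors both pass chloride, yet their IPSCs can reverse 10–15 mV from each other and anything up to about 30 mV below the value on the sheet. If GABA reverses in the minus sixties, I could underestimate it severalfold. The pilot therefore gives me only a current fraction at −72 mV.

Above all, I need a current-voltage relation for each component in each cell. I'll fill pipettes with caesium and QX-314 and visit −105 to +15 mV in random order, at 10 mV spacing. Each step will last 800 ms, with the flash near 600 ms. I want four passes, leaving 10 seconds between trials. Then I'll do it all in strychnine, and again with gabazine on top to be sure the response is gone.

Some voltage-gated current will persist. I'll mask about 100 ms around the response, fit a cubic polynomial to the flanking baseline and subtract it, then average from 4 to 20 ms after light onset. My true voltage is the command, minus the junction potential, minus total current times uncompensated series resistance.

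The relations may bend, so I'll use splines. Strychnine leaves the GABA relation, and taking that away from control at equal corrected voltages yields glycine. Each crosses zero at its reversal, and each slope at −60 mV is a conductance. My answer per cell is g_GABA/(g_GABA + g_gly).

The current ratio at +15 mV should roughly agree with the conductance ratio, since that is far from both reversals. I must quote the flash length and window, as longer flashes favour GABA, and admit that distant synapses may be underrepresented.

This separation has not turned up everywhere, and its origin is uncertain. I'll look at my paired reversals first. Should they agree, plain current ratios are enough.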